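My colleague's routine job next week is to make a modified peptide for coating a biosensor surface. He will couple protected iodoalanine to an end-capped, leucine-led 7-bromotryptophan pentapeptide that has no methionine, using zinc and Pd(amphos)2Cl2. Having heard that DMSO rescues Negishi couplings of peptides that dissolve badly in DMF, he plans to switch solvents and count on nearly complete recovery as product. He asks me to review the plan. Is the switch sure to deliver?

The switch is right, but he should not count on a nearly complete yield. Peptides of this kind dissolve poorly in DMF and often give little product, whereas DMSO dissolves them and raises product to nearly half of the peptide material. About a quarter still debrominates, so a vanishing bromide peak overstates success. The sequence that mainly debrominates in both solvents contains methionine, which his lacks. He should go ahead in neat anhydrous DMSO, measure product directly, and start with a little over twice the molar amount he needs, plus an allowance for purification.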